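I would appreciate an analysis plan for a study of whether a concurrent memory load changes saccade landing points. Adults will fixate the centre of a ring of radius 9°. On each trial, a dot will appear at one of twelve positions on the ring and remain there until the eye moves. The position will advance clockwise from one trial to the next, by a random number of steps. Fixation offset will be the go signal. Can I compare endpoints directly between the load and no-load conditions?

Measure each first saccade against the dot's displayed position, and compare those errors between conditions within each observer. That ordinary analysis is right for your design.

Extra precautions are needed when a target revolves around fixation while the saccade is being prepared. Saccades then land inside the orbit, losing nearly half their amplitude at 2 rev/s on a 12° radius, and it makes sense to pilot a speed ceiling near 20°/s. Your dot changes position only between trials. Within a trial it is stationary, so expect the usual gain of about 0.95, and there is no speed to restrict.

1. Calibrate the tracker over an area covering the whole ring, and check central fixation before each trial.

2. Balance the twelve positions across load conditions, and counterbalance the order of conditions, so that neither location nor fatigue masquerades as a memory effect.

3. Detect the first saccade after fixation offset using the same velocity criterion throughout. Remove blinks, tracking losses and anticipations by rules fixed in advance. Do not remove a saccade merely for being short, since load might affect amplitude.

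4. Divide amplitude by 9° to obtain gain. A typical saccade should cover about 8.5°, and that small shortfall is normal.

5. Calculate direction error as the polar angle of the endpoint minus that of the dot, wrapped to within ±180°. No allowance for target motion is needed.

6. For each observer and condition, summarise the mean and scatter of gain and direction error. Record latency and memory accuracy too, so you can see whether people delayed their saccades or neglected the memory task.

7. Estimate the paired differences between load and no load, with confidence intervals across observers.

Go ahead with the display as planned, and read the endpoints directly, using the no-load condition as your baseline.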